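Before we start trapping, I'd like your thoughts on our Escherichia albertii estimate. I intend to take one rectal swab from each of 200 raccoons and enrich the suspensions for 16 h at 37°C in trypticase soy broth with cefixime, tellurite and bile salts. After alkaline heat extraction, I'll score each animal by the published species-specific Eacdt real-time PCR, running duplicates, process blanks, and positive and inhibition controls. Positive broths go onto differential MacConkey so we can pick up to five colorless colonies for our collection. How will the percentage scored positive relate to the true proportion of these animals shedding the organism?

Enrichment multiplies a few viable E. albertii cells to levels that PCR detects easily, and the assay then recognises a species-specific cdt sequence however many other bacteria have grown. Colony picking is much less sensitive. If the organism makes up 1% of the colorless colonies, five picks will find it only about 5% of the time.

So you should expect some positive broths to yield no isolate. Could those be cross-reactions? That would require another gut organism to carry a close match to the assay's target sequences, and the related cdt genes of E. coli are what the assay was designed to discriminate against. Failed isolation is far more readily explained by competing flora, and your blanks cover contamination. I would keep those animals scored positive.

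Your percentage should therefore be a good estimate of the proportion shedding at capture, probably slightly low because a swab can miss very light shedding. With 200 animals, the 95% sampling uncertainty will be at most about seven percentage points either way.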